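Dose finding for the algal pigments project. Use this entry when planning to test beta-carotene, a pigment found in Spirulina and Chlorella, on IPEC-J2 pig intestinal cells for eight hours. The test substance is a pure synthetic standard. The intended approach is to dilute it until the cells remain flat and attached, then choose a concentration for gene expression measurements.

An ordinary dilution series is appropriate. Extracts of dried Spirulina or Chlorella need more thought, because washing those powders before rupture makes them roughly ten to a thousand times better tolerated by IPEC-J2 cells for up to eight hours. A synthetic standard brings no algal biomass or growth medium with it, so that step has no role here.

1. Dissolve the standard in a suitable solvent, working fresh and away from light, because beta-carotene degrades readily.
2. Make tenfold dilutions within its solubility range, since crystals make the delivered dose uncertain.
3. Hold the solvent concentration constant, and include solvent-only and medium-only wells to distinguish vehicle damage from pigment effects.
4. Incubate for all eight hours before assessing rounding and detachment, as an early reading can miss injury.
5. Add intermediate concentrations around the first damaging dose to define the limit. If none causes damage, take the highest soluble dose tested as your ceiling.
6. Proceed to gene expression at half that value, which leaves a margin for variation between cultures.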